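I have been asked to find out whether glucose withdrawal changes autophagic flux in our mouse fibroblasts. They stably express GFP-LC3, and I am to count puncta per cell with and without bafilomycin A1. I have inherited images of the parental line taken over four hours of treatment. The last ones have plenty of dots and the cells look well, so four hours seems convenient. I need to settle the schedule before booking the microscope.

A GFP-LC3 dot can be an aggregate or another labeled membrane, and a lysosomal inhibitor can add such dots in cells that look healthy. My parental images cannot tell me when that begins.

So I need the same reporter in matched cells that cannot make autophagosomes. A FIP200 knockout should serve, provided it retains no substantial autophagy. I will run both lines through a drug and vehicle time course, with and without glucose, three times, checking viability and lysosomal neutralization. At each time I will calculate Δ, the mean puncta per cell with drug minus the mean with vehicle.

My minimum exposure is where lysosomes are impaired and parental Δ is reproducibly positive. My maximum is where knockout Δ leaves zero, or sooner if counts saturate or cells deteriorate. I will take one time inside those limits for both media, even if inhibition is still incomplete, and confirm there that the knockout's confidence interval excludes an effect big enough to change my answer. If no time qualifies, I must change the dose or drug.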